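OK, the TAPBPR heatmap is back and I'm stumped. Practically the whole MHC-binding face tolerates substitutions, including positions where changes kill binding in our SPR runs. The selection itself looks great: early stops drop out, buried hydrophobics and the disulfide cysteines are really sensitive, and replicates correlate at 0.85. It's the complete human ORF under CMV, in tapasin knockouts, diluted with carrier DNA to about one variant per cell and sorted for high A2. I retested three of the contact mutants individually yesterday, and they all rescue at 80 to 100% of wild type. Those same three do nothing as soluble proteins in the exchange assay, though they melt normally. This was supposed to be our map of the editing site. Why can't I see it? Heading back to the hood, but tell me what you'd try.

My best bet is that the complete ORF makes your sort measure chaperoning rather than editing. The native transmembrane domain and tail keep TAPBPR largely in the ER and Golgi. There, even the TN6 interface mutant, which doesn't bind folded A2, still rescues, probably because nascent class I is recognized more permissively. That would give you this map, with a sensitive core and an indifferent face. Your retests say the scores are real.

The other possibility is saturation. Even one CMV plasmid can make plenty of protein, and sharing a membrane with A2 can compensate for a large loss of affinity. Less likely, rescue runs through another surface or partner.

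I'd work with wild type, TN6 and your three mutants before sorting again:

1. Replace the native anchor and tail with the HLA-G transmembrane domain, so TAPBPR reaches the surface and rescue depends on engaging folded A2. Run both formats in your knockouts, checking total and surface TAPBPR. Score rescue as (mutant − vector)/(wild type − vector). Expect TN6 to be high in the native format and near zero in the chimera. If chimeric TN6 still rescues, don't read the signal as editing.
2. If the wild-type chimera rescues and the mutants fail, move the library into that format and repeat your high A2 sort. This is your likeliest route to the editing map. Confirm hits by exchange.
3. If they don't separate, lower expression with a weak or inducible promoter, since more carrier will now mostly give you fewer transfected cells. Include an early stop and a core mutant, and plot A2 against TAPBPR staining per cell. If the contact mutants fall behind at low expression, it's saturation, and you can repeat the sort there. If the curves overlap throughout, change the readout.
4. You can also test editing directly, since surface TAPBPR loads added peptide onto A2. Start with 10 nM to 1 µM fluorescent A2 peptide for 15 to 30 minutes at 37 °C, with a nonbinding peptide control. Use tapasin-sufficient cells so A2 supply doesn't depend on rescue. If your three mutants fail that test, sort on peptide signal at matched surface TAPBPR.
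5. If that window is too narrow, sort displayed TAPBPR for A2 tetramer binding, then check hits by exchange, since binding alone doesn't establish editing.

Keep the current heatmap as your folding filter: positions tolerant here but sensitive in the new screen are your editing site candidates. Also plot it on the structure, where any sensitive exposed patch could reveal the surface that rescue needs.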